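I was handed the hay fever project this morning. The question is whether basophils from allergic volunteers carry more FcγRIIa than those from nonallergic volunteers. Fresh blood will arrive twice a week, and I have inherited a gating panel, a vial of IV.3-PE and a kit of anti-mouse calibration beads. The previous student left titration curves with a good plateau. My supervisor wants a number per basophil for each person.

Counting requires saturation, and saturating IV.3 also binds FcγRIIb. Resting basophils have very roughly ten times more IIb than IIa, so binding just a tenth of it would about double my answer. A group difference in IIb could then pass for one in IIa. Using less antibody would only undercount.

I therefore need an FcγRIIb block in every measurement tube, since checking once would leave all later samples inflated. I will keep washed cells on ice with azide, add TruStain FcX, and then give them unlabeled 2B6 N297Q at 10 µg/mL for about 15 minutes. IV.3 and the gating antibodies go in without a wash for about 20 minutes, followed by a cold wash.

Each run gets beads stained at the same IV.3 concentration. I will fit capacity against fluorescence on log axes, subtract the converted fluorescence-minus-one background, and report binding sites.

Not every lab sees the same cross-reactivity, so I should test mine. With 2B6, B cells should approach background and monocytes should barely move. I will also compare staining with and without FcX.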